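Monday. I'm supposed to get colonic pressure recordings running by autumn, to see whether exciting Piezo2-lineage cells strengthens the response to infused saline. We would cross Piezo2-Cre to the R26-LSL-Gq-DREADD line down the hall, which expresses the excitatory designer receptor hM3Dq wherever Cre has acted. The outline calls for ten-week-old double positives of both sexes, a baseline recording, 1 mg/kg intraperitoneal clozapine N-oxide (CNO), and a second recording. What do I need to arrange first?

The dose has to be settled before anything else. In young adults of a closely related cross, Piezo2-Cre × RC::L-hM3Dq, 1–3 mg/kg intraperitoneal CNO kills females while males tolerate it. Anything above about 0.01 mg/kg gives those females labored breathing, with no recovery over several hours.

Our receptor line is different, and its safety with this driver isn't established in either sex. If it behaves the same way, the outline would kill my females, and a rehearsal in males would give me no warning. So I need a separate pilot for each sex.

1. I'll get the pilot approved, with breathing monitoring and humane endpoints agreed with the vet.
2. I'll check genotypes and include a Cre-negative control for each sex, so that I can tell effects of the receptor from effects of the drug or handling.
3. I'll observe each mouse's resting breathing and record its baseline pressure amplitude.
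4. I'll dose one animal at a time, starting well below 0.01 mg/kg. My choice is 0.001 mg/kg, which is 10 mL/kg of a 0.1 µg/mL solution.
5. I'll watch breathing and repeat the recording. Only if breathing stays normal will I move up a step.
6. I'll adopt a dose for that sex only if it is both tolerated and effective. A dose that leaves the mouse comfortable but does nothing is no use to me.

If breathing becomes labored, I stop and apply the endpoints. The first thing to try then is confining the receptor to the colon's nerve supply, by injecting retrograde Cre-dependent hM3Dq virus into the colonic wall of mice carrying only Piezo2-Cre, and repeating the pilot. That approach avoids labored breathing in Piezo2-Cre females, though it detectably sensitizes only males.

I'll submit the pilot amendment this week and leave the main cohort's dose blank until it is done.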